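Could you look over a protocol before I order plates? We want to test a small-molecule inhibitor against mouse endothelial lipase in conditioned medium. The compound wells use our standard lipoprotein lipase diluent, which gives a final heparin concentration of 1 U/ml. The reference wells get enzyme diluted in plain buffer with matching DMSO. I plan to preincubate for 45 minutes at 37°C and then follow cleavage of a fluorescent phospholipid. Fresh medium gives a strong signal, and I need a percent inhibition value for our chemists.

The most important change is to give the compound wells a DMSO reference in the same diluent, warmed for the same time. Although heparin stabilizes lipoprotein lipase, your dose can cut the half-life of soluble human endothelial lipase by roughly 40% at 37°C. If the mouse enzyme behaves similarly, an inert compound could appear to remove about half the activity at 45 minutes. Dividing by starting activity would leave that error intact.

The evidence is thin even for the human enzyme and may not carry over to mouse, so begin with this pilot.

1. Work out any heparin left from collection by multiplying its harvest concentration by the fraction of the reaction that is medium. Equalize it across wells, and check stability against medium collected without it.
2. From one cold enzyme batch, prepare DMSO and compound mixtures, each with and without 1 U/ml heparin. Keep all other ingredients identical.
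3. Start them together at 37°C, and transfer portions to ice at 0, 5, 10, 20, 30, 45 and 60 minutes.
4. Assay at room temperature. Use the straight portion of each trace and subtract the blank rate.
5. Regress ln(rate) on preincubation time, leaving out values close to background, and calculate half-life as −ln(2)/slope. For a curved plot, interpolate when half the activity is gone.
6. Give a separate DMSO sample heparin only at the moment of reading. A sudden decrease points to interference with the assay, whereas a loss that appears only with warming points to inactivation.
7. Report 100 × [1 − (compound rate / DMSO rate)], always pairing wells with equal heparin and equal incubation time.

The two DMSO curves will tell you whether heparin destabilizes your enzyme. If it does and you have no need for it, leave it out of the diluent to preserve more signal.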